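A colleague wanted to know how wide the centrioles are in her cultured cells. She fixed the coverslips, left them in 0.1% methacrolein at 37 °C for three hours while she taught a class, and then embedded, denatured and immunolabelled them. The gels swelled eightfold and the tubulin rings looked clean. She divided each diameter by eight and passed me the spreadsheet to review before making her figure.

These widths are probably about 40% too low, and the reason is the three hours in methacrolein. Long incubations are normal with other anchors, but this one then restricts the swelling of dense structures, probably by overfixing them. A centriole expands roughly fivefold while the gel around it expands eightfold, so eight is the wrong divisor, however clean the rings look.

She should prepare fresh coverslips and anchor for only 7–10 minutes at the same concentration and temperature, still as a separate step before gelation. The solution must come off promptly, followed by two or three 5-minute PBS washes. A timer matters, because even 20 minutes costs about 15% of the diameter.

Next, she should measure about 20 end-on centrioles at a consistent position and divide their mean diameter by an independently established native diameter for the same marker. That ratio should match the measured gel factor. The timing rests on limited evidence, so if the two disagree, she should compare 3, 7, 10 and 20 minutes before adjusting denaturation.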